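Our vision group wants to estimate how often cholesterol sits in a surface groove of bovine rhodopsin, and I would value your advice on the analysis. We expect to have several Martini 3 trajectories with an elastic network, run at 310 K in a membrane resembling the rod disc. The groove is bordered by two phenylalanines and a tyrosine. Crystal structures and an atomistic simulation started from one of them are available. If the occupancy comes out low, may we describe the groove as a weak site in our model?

An occupancy reflects the side-chain orientations that a simulation samples, and those can change while the backbone stays put. In monoamine transporters modeled with Martini 2.2 and the ElNeDyn network, a core-facing tyrosine swings into the membrane, and cholesterol binding at a crystallographic site changes considerably. Whether that carries over to rhodopsin or Martini 3 is an open question. If it does, your number could describe a reshaped groove, so inspect the trajectories before restraining anything.

1. For each of the three aromatics, and any other bulky neighbor, select a core backbone bead that it initially points toward. Plot the distance from its outermost bead to that bead for the entire run. Mark the corresponding distance from the crystal structure mapped to beads.

2. If all of them retain their orientations, keep the network alone and report the occupancy, however low.

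3. If one flips, calculate occupancy separately for its inward and flipped frames. Keep the run if both groups are well sampled and agree.

4. If they disagree, or one group is too small, examine the crystal structures and atomistic simulation. Leave the residue free if it also turns outward there. Run both ways if the evidence is ambiguous. If it stays inward, restart from that orientation with a restraint.

5. As a first attempt, apply V = ½k(x − x₀)² to the distance you plotted, which lets the receptor tilt and diffuse. Use the mapped distance for x₀ and k ≈ RT/σ², where σ is its atomistic standard deviation. A σ of 0.05 nm gives about 1000 kJ/mol/nm². Tune k to match orientation, never occupancy.

6. After any restrained run, verify that the residue remained inward and report both occupancies.

Make the distance plots first, and if the groove keeps its shape while occupancy stays low, call it a weak site in your model.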